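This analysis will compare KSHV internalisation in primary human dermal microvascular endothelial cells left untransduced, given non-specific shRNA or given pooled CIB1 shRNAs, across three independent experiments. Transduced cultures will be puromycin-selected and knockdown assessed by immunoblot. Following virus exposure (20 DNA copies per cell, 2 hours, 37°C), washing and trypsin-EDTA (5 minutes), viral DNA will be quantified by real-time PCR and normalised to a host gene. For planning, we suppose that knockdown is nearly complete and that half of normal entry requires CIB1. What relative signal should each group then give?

With host-normalised viral DNA in untransduced cells set to 1.0, the non-specific shRNA group should also give about 1.0, and the CIB1 shRNA group about 0.5, or slightly higher if residual protein supports some entry. Washing and trypsin remove most surface-bound virus, and two hours is too early for viral DNA replication, so the signal mainly represents internalised genomes. Host-gene normalisation accounts for differences in cell recovery. A halving is only about one PCR cycle, so ratios will be calculated within each experiment from replicate wells, and all three experiments will be shown.

The pooled hairpins could in principle also deplete an unintended protein, which the non-specific shRNA would not reveal, since it controls only for transduction, selection and general hairpin expression. To move the result appreciably, however, a hairpin would have to hit one of the relatively few proteins that limit entry, such as EphA2 or a relevant integrin, and deplete it enough to reduce the uptake that remains without CIB1. That would push the signal below 0.5. Most off-target repression is modest, pooling tends to dilute each hairpin's individual effects, and nothing here points to such a hit. Rescue with shRNA-resistant CIB1 would strengthen a later causal claim, but the planning estimate already takes CIB1's contribution as given and needs no adjustment.

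The expected signals therefore remain **about 1.0 for untransduced cells, 1.0 for non-specific shRNA and 0.5 for CIB1 shRNA**. Together with immunoblot confirmation of knockdown, this pattern will be read as supporting a requirement for CIB1 in roughly half of KSHV internalisation at two hours.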